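Can you measure inhibition of something that is already off? Certain potassium channels in smooth muscle rarely open at rest, and a hormone that inhibits them also raises calcium, which opens them. It appears to do nothing until calcium is held high beforehand. Detecting any brake requires some activity for it to reduce. Consider this when booking our plate reader.

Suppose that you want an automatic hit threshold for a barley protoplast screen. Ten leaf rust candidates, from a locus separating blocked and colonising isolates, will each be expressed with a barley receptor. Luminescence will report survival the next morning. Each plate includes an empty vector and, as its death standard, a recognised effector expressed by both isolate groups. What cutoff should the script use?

No cutoff can recover an effect that the plate cannot display. The untriggered receptor corresponds to the resting channel, and your death standard to the calcium. A protective candidate would match the empty vector and be filtered out. Whether your rust has one is unknown, but colonisers expressing a recognised effector are grounds to check.

A mapped locus may encode a suppressor while the trigger is common to all isolates. We therefore recommend two tests on the first plate, using alleles from both groups. With receptor alone, flag falling luminescence. With receptor plus a constant effector dose, flag luminescence reproducibly above the death standard, accepting partial recovery. Call suppression only if it is specific to the colonising allele and leaves baseline and receptor-free readings unchanged.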